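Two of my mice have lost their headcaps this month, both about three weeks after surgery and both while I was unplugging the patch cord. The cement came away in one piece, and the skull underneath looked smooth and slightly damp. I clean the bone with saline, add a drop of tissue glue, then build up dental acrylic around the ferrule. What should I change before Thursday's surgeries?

Switch to an adhesive cement such as C&B Metabond or Super-Bond, applied to dry, roughened bone. Acrylic barely bonds to skull, and that smooth, damp surface suggests moisture or leftover periosteum undermined the glue.

On Thursday, scrape off all the periosteum over a wide area, swab briefly with 3% hydrogen peroxide before drilling, and rinse. Score a shallow crosshatch, apply the kit's etchant for up to 30 seconds, rinse again, and dry until the bone is matte with no oozing. Keep tissue glue for the skin edges. Mix the cement in a chilled dish, cover the exposed skull and lower ferrule, and let it set for five to ten minutes before adding acrylic.

If you can't borrow any in time, a light-cured dental adhesive such as OptiBond works well. Otherwise, prepare the bone the same way and anchor the acrylic with two small screws in separate skull plates.

Change how you unplug, too, since your other mice probably have the same weak bond. Hold the cap or ferrule with forceps and gently twist the sleeve off so the skull takes no load, and replace any tight sleeves. Check those caps before each session, and have the vet look at any that wobble or weep.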